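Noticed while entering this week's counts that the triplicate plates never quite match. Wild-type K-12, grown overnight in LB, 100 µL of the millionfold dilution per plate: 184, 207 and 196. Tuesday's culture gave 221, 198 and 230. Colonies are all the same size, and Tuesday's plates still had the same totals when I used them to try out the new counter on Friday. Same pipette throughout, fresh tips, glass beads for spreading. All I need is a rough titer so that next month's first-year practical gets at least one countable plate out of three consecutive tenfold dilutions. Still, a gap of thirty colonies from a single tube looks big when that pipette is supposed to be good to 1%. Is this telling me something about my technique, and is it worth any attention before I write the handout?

Your technique looks fine, and this needs no attention before you write the handout. The spread is what you get from randomly sampling cells in a suspension.

Even a perfect pipette picks up a different number of cells each time. Counts follow a Poisson distribution, whose standard deviation is the square root of the mean, so at around 200 colonies you expect about 14, or 7%. Your two sets have standard deviations of about 12 and 17, and a gap of thirty between the highest and lowest of three plates is ordinary. The pipette's 1% describes volume and barely contributes.

Your means of 196 and 216 give titers of 2.0 and 2.2 × 10^9 CFU/mL, so call it 2 × 10^9, which is typical for an LB overnight. I would have the students plate 100 µL from each of these tubes:

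- The 10^-5 dilution should give about 2,000 colonies, showing them what too many to count looks like.
- The 10^-6 dilution should give about 200, within the usual counting range of 30 to 300.
- The 10^-7 dilution should give about 20, and becomes the countable plate if the culture is denser or their dilutions run heavy.

That series covers titers from 3 × 10^7 to 3 × 10^10 CFU/mL, which leaves plenty of room for beginners. Grow the class culture as you grew these, and remind them to mix each tube and change tips between steps. Spell out that plating 0.1 mL adds another factor of ten to the calculation, since that is an easy one to miss.

Your own triplicates would make a good worked example, because the students will wonder why their plates don't match either.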